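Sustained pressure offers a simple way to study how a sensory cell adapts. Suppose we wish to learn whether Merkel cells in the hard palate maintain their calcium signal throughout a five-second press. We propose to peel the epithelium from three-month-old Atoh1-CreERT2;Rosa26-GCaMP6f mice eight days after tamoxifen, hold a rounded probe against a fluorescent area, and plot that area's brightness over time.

Calling this curve Merkel cell adaptation would give it an identity it has not earned. The cross labels mostly non-Merkel cells in adult palate and gingiva, and such cells can produce calcium waves when pressed. A lasting signal could be entirely theirs. The appropriate driver is VGLUT3-Cre, whose labeled palatal cells are nearly all Merkel cells. Confirm in whole mounts that about 90% of GFP-positive cells also stain for the marker keratin 8. Then plot a separate time course for each cell body, and if the work extends to gingiva, plot only cells in clusters.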